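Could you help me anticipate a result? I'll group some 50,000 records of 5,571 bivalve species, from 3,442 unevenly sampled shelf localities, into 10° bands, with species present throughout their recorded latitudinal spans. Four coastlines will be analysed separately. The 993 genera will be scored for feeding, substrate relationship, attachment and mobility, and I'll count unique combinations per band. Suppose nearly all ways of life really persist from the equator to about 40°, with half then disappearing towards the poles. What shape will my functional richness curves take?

The obvious expectation is a plateau from the equator to about 40°, followed by a fall to roughly half. Filling range gaps could distort that if it inserted whole ways of life into bands that lack them. However, a wrongly inserted species changes the count only when nothing living there shares its combination, and 993 genera will crowd into perhaps a few dozen combinations. Below 40°, nearly all are present anyway. Further poleward, filling cannot carry a species beyond its recorded limit, so it cannot erase the losses. Mostly it repairs gaps left by uneven sampling. The expectation holds on all four coastlines: nearly flat to about 40°, then declining to about half.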